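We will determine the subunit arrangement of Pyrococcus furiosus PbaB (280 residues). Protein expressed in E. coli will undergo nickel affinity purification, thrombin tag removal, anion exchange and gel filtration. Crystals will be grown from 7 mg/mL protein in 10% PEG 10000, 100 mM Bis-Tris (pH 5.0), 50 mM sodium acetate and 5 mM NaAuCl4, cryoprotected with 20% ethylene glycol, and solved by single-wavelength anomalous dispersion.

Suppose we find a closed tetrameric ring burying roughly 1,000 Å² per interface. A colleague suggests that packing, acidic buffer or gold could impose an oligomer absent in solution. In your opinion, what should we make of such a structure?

If this tetramer proved wrong despite good maps and refinement, I would trace the error to crystallisation, since those checks only establish what is in the crystal. Could packing have built the ring? A single contact of roughly 1,000 Å² can be a lattice contact, though it would be a large one. Here the interface repeats around a closed ring, with each subunit held by two neighbours. That is much harder to produce accidentally, especially if the subunits are crystallographically independent.

Could the acid have done it? At pH 5.0, histidines and some carboxylates become protonated, which can shift a marginal equilibrium. To mislead me, however, this would have to create four complementary interfaces or replace another stable assembly. I think that unlikely for a hyperthermophilic protein in otherwise mild PEG conditions, unless the contacts are dominated by clustered acidic residues.

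Gold is the easiest to assess, because the anomalous signal locates it. It typically binds at a few cysteine, methionine or histidine side chains. I would worry if it bridged each junction with little protein contact around it, but interfaces this extensive make that improbable.

I would take the structure as good evidence that PbaB is a homotetrameric ring, very probably in solution too. I would inspect the gold sites and check that the gel filtration profile already collected is compatible with roughly 125 kDa. Multi-angle light scattering or ultracentrifugation at neutral pH without gold would answer the colleague directly, and I expect it to confirm the tetramer.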